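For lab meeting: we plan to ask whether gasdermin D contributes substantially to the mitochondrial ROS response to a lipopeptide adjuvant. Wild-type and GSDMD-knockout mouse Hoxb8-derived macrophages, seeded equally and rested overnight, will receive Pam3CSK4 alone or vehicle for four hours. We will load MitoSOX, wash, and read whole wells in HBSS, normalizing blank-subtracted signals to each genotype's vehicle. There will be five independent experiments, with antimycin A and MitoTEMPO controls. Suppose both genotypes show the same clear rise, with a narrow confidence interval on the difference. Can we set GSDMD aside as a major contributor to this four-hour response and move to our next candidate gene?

We need to ask how GSDMD could contribute substantially and still leave the two genotypes looking alike. The most obvious route is through its pores. If wild-type cells made more ROS but also leaked dye or lysed and washed away, a whole-well reading could understate their response. However, we are giving Pam3CSK4 alone for four hours. In mouse macrophages, that primes the inflammasome through TLR2 without supplying the second signal, so we expect little pyroptosis. Any loss would also have to cancel the extra signal almost exactly across five experiments, which is implausible.

Next we consider normalization. Equal fold changes could conceal different absolute increases if the vehicle baselines were far apart. But the cells are seeded equally and rested only overnight, and GSDMD is autoinhibited in resting cells, so we have little reason to expect it to shift the baseline much. Ordinary differences between lines in cell number or dye loading are what the vehicle normalization removes.

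Could the assay be blind to a difference? Antimycin A shows whether the signal has room to rise, and MitoTEMPO tests whether it reflects mitochondrial oxidants. MitoSOX uptake does depend on membrane potential, but masking a large effect that way would again require a nearly exact cancellation. A clear rise with a narrow interval on the difference also means we are not mistaking low power for equivalence.

GSDMD might well matter after an inflammasome trigger or at later times, but neither is part of our claim. With the controls behaving as expected, there is little risk that we are missing a major contribution to this four-hour response. We can set GSDMD aside and move to the next candidate.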